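When aminooxyacetate fails to lower hydrogen sulfide release from bacteria, it is tempting to call it inactive. Yet it can actually raise release, probably by inhibiting sulfide-consuming relatives of the producing enzyme it was meant to block. A reagent that misses expectations may be busy with its target's chemical neighbours.

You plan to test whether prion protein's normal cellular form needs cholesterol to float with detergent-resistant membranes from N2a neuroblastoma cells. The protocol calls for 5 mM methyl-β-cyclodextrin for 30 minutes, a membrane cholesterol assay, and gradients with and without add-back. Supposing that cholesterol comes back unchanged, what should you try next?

Judging a reagent by its intended action again leaves related actions unseen. Other lipids are the neighbours here, although losing them would probably mimic the intended effect instead of reversing it. Raising the dose until cholesterol drops could then credit cholesterol with their contribution.

Mild cyclodextrin can displace proteins and cut phosphatidylcholine and sphingolipid shares despite level bulk cholesterol. Even then add-back can rescue, so it cannot identify the loss. Findings vary among labs, so test your line.

1. Keep the dose and run the gradients.
2. Quantify all three lipid classes per milligram of protein in vehicle, treated, add-back and recovery dishes.
3. Because bulk assays can miss plasma membrane losses, reduce cholesterol synthesis separately and look for the same displacement.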